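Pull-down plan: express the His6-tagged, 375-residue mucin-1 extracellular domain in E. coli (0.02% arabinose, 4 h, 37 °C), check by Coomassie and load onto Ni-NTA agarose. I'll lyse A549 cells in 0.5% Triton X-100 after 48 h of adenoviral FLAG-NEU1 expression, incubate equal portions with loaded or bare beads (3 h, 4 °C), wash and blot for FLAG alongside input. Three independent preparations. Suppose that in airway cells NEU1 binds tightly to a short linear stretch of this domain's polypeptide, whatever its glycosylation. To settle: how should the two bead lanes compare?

The comparison depends on whether the bacterial protein presents the site that NEU1 recognises in airway cells. E. coli will not add mucin-type glycans, and a tag or bead attachment can sometimes leave a bait unable to bind. Here, however, the site is a short linear sequence that works regardless of glycosylation, so it needs neither sugars nor a native fold. Much of the mucin-1 extracellular domain is flexible and rich in proline, serine and threonine, and tethering it through a terminal His6 tag should leave most of the chain exposed. A false negative would require the site to be hidden or lost on nearly every molecule. That is unlikely, and the Coomassie check would reveal severe degradation. Micrograms of bait should also greatly outnumber the endogenous mucin-1 competing for NEU1 in the lysate.

Background is the other consideration, since Ni-NTA retains some mammalian proteins and overexpressed NEU1 may be somewhat sticky. To erase the difference, this adsorption would have to rival tight binding to a concentrated bait and survive washing equally well. A faint signal is more plausible, and the bare beads measure it. Including 10 to 20 mM imidazole and omitting EDTA will help keep background low and the bait attached.

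The mucin-1-loaded beads should therefore give a clear FLAG-NEU1 band at the same position as in the input, roughly 45 to 50 kDa, while the bare beads give little or none, in all three preparations. This would show capture from lysate, although it would not by itself prove direct contact.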